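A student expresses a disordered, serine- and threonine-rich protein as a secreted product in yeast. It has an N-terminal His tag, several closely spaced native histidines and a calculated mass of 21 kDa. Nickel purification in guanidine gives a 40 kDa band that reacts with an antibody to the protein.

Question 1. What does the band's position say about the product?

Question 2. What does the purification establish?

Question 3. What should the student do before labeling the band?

Answer 1. A hasty "full length" label could misidentify a fragment. O-mannosylation can slow a proteolytic fragment so much that it runs above the intact protein's calculated mass.

Answer 2. It establishes only copurification. Tagless fragments can be recovered even in guanidine, probably through native histidine clusters, although that explanation needs testing by mutation.

Answer 3. The student should Edman-sequence the band and compare anti-tag and anti-target blots, ideally with constructs tagged at opposite ends. Until both ends are confirmed, it is an immunoreactive 40 kDa band that may be truncated.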